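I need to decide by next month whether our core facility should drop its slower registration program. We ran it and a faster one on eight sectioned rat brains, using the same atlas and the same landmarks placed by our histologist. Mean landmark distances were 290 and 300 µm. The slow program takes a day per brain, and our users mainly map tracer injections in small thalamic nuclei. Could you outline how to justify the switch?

First find out whether your test can tell the programs apart. Both scores contain the same histologist's error. If that dominates, one program could be much less accurate and still nearly tie. More marking of these brains would leave her consistent mistakes hidden.

1. Make a test stack by reslicing the atlas at your usual oblique angle and spacing. Alter its contrast, add random shifts and rotations, and apply warps drawn from both programs' real registrations. Save the true section-to-atlas mapping, G.
2. Run each program with production settings, including the cutting-angle search, to obtain its mapping, T.
3. Ask her to locate each atlas landmark a in the unregistered stack, without hints about sections or transforms. Call her mark h and the true position s.
4. Report her error, |G(h) − a|, alongside each program's own error, |T(s) − G(s)|, and combined error, |T(h) − a|.

If her error is near 300 µm, the tie says little. Compare the programs' own errors with the size of your users' nuclei, allowing for worse performance on real, damaged tissue. Switch if the faster one has room to spare and its real thalamic overlays look right.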